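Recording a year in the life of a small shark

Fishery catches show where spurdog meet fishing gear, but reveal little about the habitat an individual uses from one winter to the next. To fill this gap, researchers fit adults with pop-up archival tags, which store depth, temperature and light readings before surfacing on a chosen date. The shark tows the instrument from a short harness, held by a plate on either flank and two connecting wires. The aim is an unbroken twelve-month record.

Place the plates far enough forward for the front wire to pass through the cartilage at the base of the first dorsal spine. The rear wire lies parallel in muscle. Although keeping both wires behind the spine seems natural, the thin muscle there lets them migrate, and tags may be lost some six to seven months later.

Locate the cartilage first in a carcass of similar size, choosing a path that avoids the hard spine and the backbone. It resists the needle more than muscle does. Because field evidence remains sparse, check wire positions whenever a tagged shark is recaught.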